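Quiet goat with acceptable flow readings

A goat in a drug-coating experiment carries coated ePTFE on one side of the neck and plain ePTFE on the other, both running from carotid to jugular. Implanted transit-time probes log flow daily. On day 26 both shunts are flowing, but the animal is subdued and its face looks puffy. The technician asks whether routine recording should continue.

Recording "both patent, continue" would miss possible brain edema. Both jugular outflows can narrow by this stage, obstructing head drainage while the probes still register flow.

Call the veterinarian now as an emergency, image both outflow veins, and apply your humane endpoints without waiting for occlusion. Scan the other goats too, referring even alert ones with bilateral narrowing. In future, implant one side and spare the other jugular. Not every laboratory sees this complication, so confirm the cause by imaging and, if the goat dies, by examining its brain.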